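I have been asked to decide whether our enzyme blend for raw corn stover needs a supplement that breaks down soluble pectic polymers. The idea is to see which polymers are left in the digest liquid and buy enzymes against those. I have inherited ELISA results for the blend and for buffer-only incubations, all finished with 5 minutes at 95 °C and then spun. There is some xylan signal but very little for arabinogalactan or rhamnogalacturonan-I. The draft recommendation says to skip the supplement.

I need fresh digests stopped on ice before I recommend anything. With un-pretreated stover, that brief heating can take much of the arabinogalactan and rhamnogalacturonan-I signal out of the liquid, probably because the glycans are attached to proteins that precipitate. The supplement's targets may have gone out with the pellet. The buffer-only tubes cannot reassure me, since they were heated too.

I will chill for 5 minutes, centrifuge at 4,000 × g for 15 minutes at 4 °C, and pass the cold liquid through low-binding 0.2 µm filters. Snap-frozen aliquots can wait at −80 °C until I thaw them on ice and coat at a common dilution.

Alongside enzyme-only blanks, I want replicate no-enzyme tubes, both heated and unheated. The effect is not well quantified, so this comparison must tell me whether heat is acceptable in our buffer. I will also coat a clarified control plus soluble substrate with and without the blend, to catch digestion during drying.

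If strong pectic signals appear in the unheated digests, the supplement deserves testing. For now, the draft stays unsent.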